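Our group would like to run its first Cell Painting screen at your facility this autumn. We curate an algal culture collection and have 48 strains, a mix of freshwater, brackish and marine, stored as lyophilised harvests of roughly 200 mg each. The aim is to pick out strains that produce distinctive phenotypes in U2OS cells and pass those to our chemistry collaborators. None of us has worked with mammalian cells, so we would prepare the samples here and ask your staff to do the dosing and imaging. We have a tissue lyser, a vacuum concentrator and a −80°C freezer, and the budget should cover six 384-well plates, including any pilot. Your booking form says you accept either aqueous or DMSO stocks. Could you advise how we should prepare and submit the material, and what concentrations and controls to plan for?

We suggest submitting DMSO stocks of methanol extracts, which suit your chemists and leave behind most protein and polysaccharide. The main pitfall is salt, which can make marine strains look distinctive for the wrong reason.

1. Weigh 50 mg per strain, keeping the rest frozen for follow-up. Bead mill in 1 mL of methanol for two 2-minute bursts at 25 to 30 Hz, chilling between them.

2. Centrifuge at about 15,000 g for 10 minutes, extract the pellet again, and dry the pooled supernatants in preweighed tubes with minimal heat and light.

3. Methanol carries some salt, so desalt every sample alike. Load in mostly aqueous solution onto C18 cartridges, wash with water, and elute with methanol followed by acetone, using these to rinse the original tube. Your chemists could help with this.

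4. Dry, weigh and dissolve at 10 mg/mL in DMSO, then spin out particles. Send two aliquots, ideally 50 µL each, on dry ice, with a spreadsheet of strain, habitat, growth medium and yield.

5. Include extraction blanks and each growth medium processed identically.

Use one plate for a pilot, testing all 48 extracts in duplicate at 0.5, 5 and 50 µg/mL. That takes 288 wells, with DMSO held at 0.5% throughout. Use four more as replicate screening plates, each carrying six doses per strain chosen from the pilot, with shuffled positions and preferably two seeding days. Keep the sixth for retesting fresh extracts of your hits.

Each plate then has 96 wells for controls. Plan on at least 32 scattered DMSO wells, your blanks, and references such as nocodazole, etoposide and brefeldin A. Chlorophyll fluoresces, particularly in the mitochondrial channel, so request images of the pilot before staining.

Prioritise strains with reproducible profiles at doses that retain roughly 80% of control cell numbers, since dying cells look striking whatever killed them.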